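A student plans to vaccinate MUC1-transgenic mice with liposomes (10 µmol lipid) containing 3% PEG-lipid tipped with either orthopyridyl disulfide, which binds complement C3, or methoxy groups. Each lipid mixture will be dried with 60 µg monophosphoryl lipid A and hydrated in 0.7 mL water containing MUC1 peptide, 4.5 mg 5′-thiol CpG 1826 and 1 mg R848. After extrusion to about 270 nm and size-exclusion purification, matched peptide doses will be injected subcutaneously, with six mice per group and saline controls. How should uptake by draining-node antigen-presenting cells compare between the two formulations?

Orthopyridyl disulfide (OPSS) is a thiol-reactive group. It captures complement C3 by exchanging with the free thiol exposed when C3 is activated, and the attached C3 fragments then direct the liposome to complement receptors on antigen-presenting cells. Methoxy-PEG lacks this chemistry. The targeting therefore depends on OPSS remaining unreacted until injection.

Here, however, the lipids are hydrated with a thiol-bearing oligonucleotide. Three percent of 10 µmol lipid is 0.3 µmol OPSS. CpG 1826 has a mass of roughly 6,500 g/mol, so 4.5 mg is about 0.7 µmol, more than a twofold excess. At about 1 mM thiol, exchange proceeds readily, even in mildly acidic water, and the CpG can reach both faces of the membrane as the vesicles form. Provided its thiol is free, it should consume much or most of the OPSS, leaving CpG tethered to the PEG tips. Size exclusion removes free CpG but cannot restore OPSS.

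The intended C3-driven uptake advantage should therefore be largely lost. The student would really be comparing CpG-coated liposomes with methoxy liposomes carrying only passively entrapped CpG. Their uptake need not be equal, since a polyanionic DNA coat can alter drainage and engage scavenger receptors. The OPSS formulation might even be taken up more, but that would not demonstrate C3 targeting. Matching peptide doses would also leave the CpG doses unmatched.

Thiol oligonucleotides are often supplied as protected disulfides, and if this one is used without reduction, the OPSS should largely survive. Release of pyridine-2-thione, read at 343 nm on mixing, would show whether the reaction occurs.

The simplest fix is to use CpG without the thiol in both formulations and confirm C3 binding after incubation in serum. With OPSS intact, greater uptake than with methoxy liposomes is the reasonable expectation.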